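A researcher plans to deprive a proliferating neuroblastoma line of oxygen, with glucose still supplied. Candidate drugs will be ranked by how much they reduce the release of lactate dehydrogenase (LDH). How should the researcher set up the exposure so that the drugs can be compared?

**1. Which medium is the starting choice, and why?**

Use 10% serum. In SK-N-SH cells, withdrawing it can erase most of the damage that drugs are meant to prevent.

**2. How should that choice be checked?**

Laboratories disagree and lines may differ, so compare equally seeded hypoxic and normoxic cultures, with and without serum. Assay at 24, 48 and 72 hours, using condition-specific blanks and lysis maxima.

**3. What settles it?**

Compare damage above each normoxic control. Accept serum-free medium if its damage is clear and no smaller. If serum gives more, retain it throughout.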